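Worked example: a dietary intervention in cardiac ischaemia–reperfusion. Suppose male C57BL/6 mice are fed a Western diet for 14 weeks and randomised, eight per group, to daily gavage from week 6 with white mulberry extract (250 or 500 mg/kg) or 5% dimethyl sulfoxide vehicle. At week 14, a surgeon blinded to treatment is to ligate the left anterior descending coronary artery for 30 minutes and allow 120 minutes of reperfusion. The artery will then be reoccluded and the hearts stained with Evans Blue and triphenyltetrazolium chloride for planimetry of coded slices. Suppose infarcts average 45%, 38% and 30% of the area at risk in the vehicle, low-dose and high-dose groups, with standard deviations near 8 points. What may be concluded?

The first consideration is whether the groups received comparable insults. Ligature position and coronary branching vary between mice, so the amount of ischaemic muscle will vary too. However, reoccluding the artery and injecting Evans Blue defines that territory in each heart, and infarct size is expressed as a fraction of it. A higher ligature enlarges both numerator and denominator, removing most of the effect of placement.

Some dependence can remain, because very small risk zones may infarct proportionally less. To explain a fall from 45% to 30%, however, risk zones would have to be substantially smaller in the treated mice, and progressively so with dose. Randomisation and a blinded surgeon leave no systematic route to that, and chance variation in placement already contributes to the stated standard deviations. Reporting area at risk as a fraction of the left ventricle would document the balance from the same slices.

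A second consideration is timing. Tetrazolium staining depends on dead tissue losing its dehydrogenases and cofactors, and 120 minutes of reperfusion is ordinarily sufficient for this in mice. It gives a valid acute measurement, although it does not establish final scar size or function.

With eight mice per group and standard deviations near 8 points, the standard error of a difference is about 4 points. The high-dose reduction of 15 points has a rough 95% confidence interval of 7 to 23 and survives correction for two comparisons. The low-dose reduction of 7 points has an interval of roughly −1 to 15.

It may therefore be concluded that pretreatment with 500 mg/kg mulberry extract reduces acute infarct size by about a third relative to vehicle in these Western-diet-fed male mice. The ordering of the means supports a dose-related effect, although the lower dose is not convincingly effective on its own. Whether protection is direct or follows from metabolic improvement remains open.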